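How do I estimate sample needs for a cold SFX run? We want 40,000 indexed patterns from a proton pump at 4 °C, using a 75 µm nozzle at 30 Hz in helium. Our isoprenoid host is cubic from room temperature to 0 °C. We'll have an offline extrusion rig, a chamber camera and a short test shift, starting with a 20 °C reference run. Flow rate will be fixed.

Best answer: You need to transfer a yield between conditions when the measurement itself disturbs the sample. A material's response to being struck depends on its consistency, so the amount left in the probe's way can change even at constant feed. More material means more encounters, including simultaneous ones.

Here the X-ray pulses chop a warm stream off, but chilled cubic phase can run wider and bunch up, probably because it has stiffened. Using the warm yield would likely overstate your protein needs. So would correcting it on the offline rig, which misses the pulse-induced lumps.

The extra path can give about twice the hits and a net gain in indexed frames, although the indexed share falls, probably from overlaps. This is known from just one system, so measure yours. With the beam on, average dozens of widths at the interaction point per temperature to get the cold-to-warm ratio r. Convert the warm hit fraction H to λ = −ln(1 − H). Predicted cold hits are 1 − exp(−rλ), and single-crystal frames are rλ exp(−rλ). Correct that rough yield with a cold pilot, divide 40,000 by it to get the shots needed, and multiply by the volume extruded per shot.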